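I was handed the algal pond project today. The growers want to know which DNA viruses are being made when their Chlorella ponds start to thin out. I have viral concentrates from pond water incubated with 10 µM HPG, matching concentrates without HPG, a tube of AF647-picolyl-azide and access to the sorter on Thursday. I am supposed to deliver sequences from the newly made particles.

A rushed run could report no new viruses when they were merely too faint, or count chlorophyll-bearing debris as positives. Virions are barely detectable by cytometry, so I can't assume a routine 30-minute click will do.

My default will be six hours with the azide down at 0.1 µM, which may improve both brightness and background. I'll bubble everything with argon so the copper stays reduced, and that should protect the DNA too. After three PBS washes on 100 kDa filters, each sample gets fresh mix to 250 µL, giving 0.5 mM CuSO₄, 2.5 mM THPTA, and aminoguanidine and sodium ascorbate at 25 mM apiece. Tubes stay shut, nearly full and dark at room temperature.

Then I'll wash, stain with SYBR Gold, chill and sort within 12 hours for lysis and amplification. The no-HPG concentrate, clicked just as long, sets my threshold and shows where chlorophyll falls.

I'm borrowing seawater conditions, so I'll also run half-hour portions of both concentrates at identical settings. I'll only switch if those separate cleanly.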